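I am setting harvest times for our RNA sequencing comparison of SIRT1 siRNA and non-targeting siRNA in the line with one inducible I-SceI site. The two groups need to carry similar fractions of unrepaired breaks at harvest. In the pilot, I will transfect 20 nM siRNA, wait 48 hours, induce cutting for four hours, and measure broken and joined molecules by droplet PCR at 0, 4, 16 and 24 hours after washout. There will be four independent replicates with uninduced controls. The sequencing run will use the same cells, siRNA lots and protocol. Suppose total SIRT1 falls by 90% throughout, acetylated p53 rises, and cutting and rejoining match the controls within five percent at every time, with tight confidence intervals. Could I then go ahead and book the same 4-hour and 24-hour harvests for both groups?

You need the two groups to carry similar fractions of broken molecules at harvest, and your pilot measures that very quantity at both proposed times. The sample at washout shows whether they start with equal cutting, so you are unlikely to mistake less cutting and slower repair for a true match. With four independent replicates and tight intervals, agreement within five percent is positive evidence of similarity.

A failed knockdown would also produce matching curves, but SIRT1 stays down by 90%, and the rise in acetylated p53 supports a real loss of activity. The remaining tenth might be enough to assist repair at a single break. That would matter if you were concluding that SIRT1 has no role in repair. For scheduling, you only need to know how cells behave with this degree of depletion, and your sequencing run uses the same cells, siRNA lots and protocol.

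I-SceI can linger after washout and recut a faithfully repaired site, so your curves may blend repair with fresh cutting. Joined molecules may also differ in their junction sequences. Both points limit what you could say about repair rates or fidelity, but neither undoes the measured match in how many sites are broken at four and 24 hours. Likewise, more active p53 could alter the cell cycle and the transcriptional response. Any effect that has on the broken fraction is already included in your pilot, and its effects on RNA are among the consequences of SIRT1 loss that you will be sequencing.

Staggering the harvests would have no measured difference to correct, and would introduce unequal times since transfection and induction, each of which can change expression. So yes, with that result you can be confident in the shared schedule. Book the 4-hour and 24-hour harvests for both groups.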